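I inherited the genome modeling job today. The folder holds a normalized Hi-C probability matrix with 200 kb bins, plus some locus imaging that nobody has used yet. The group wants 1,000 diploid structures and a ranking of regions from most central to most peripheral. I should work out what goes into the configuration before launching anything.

Contacts between chromosomes are individually rare, but their sheer number makes them decisive for nuclear position. I therefore need an interchromosomal cutoff near 0.002, set independently of the intrachromosomal one. Two occurrences in 1,000 structures feels uncomfortably close to the sampling limit, yet retreating to 0.008 would discard information my ranking depends on. I'll lower the threshold gradually, repeating contact assignment and optimization until each level converges. Since the target value rests only on idealized simulations, I'll reserve the imaging to check the resulting positions.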